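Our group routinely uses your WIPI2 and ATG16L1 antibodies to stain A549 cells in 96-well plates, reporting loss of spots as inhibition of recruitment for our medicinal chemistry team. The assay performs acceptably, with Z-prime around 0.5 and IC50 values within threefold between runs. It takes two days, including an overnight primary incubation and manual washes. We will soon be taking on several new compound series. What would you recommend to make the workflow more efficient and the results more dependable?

I would first shorten the primary incubation and automate the washes, which should give you a one-day assay with less variation. Your performance is workable, but threefold shifts can obscure differences between close analogues.

On one control plate, compare two hours at room temperature, at your current antibody concentration and twice that, against a matched overnight plate. Co-stain if the host species or isotypes allow, and combine cross-adsorbed secondaries with Hoechst for 45 to 60 minutes. Use three gentle washes on a plate washer, or an electronic multichannel if you have none. If overnight staining remains better, keep it and batch plates, which generally hold for a week in PBS at 4 °C after formaldehyde fixation.

For consistency, standardize passage range, confluence (about 70 to 80%) and the time from induction to fixation, because these spots turn over within minutes. If you induce by starvation, rinse twice, since leftover medium weakens the response. Keep DMSO constant at 0.5% or less, and rest freshly seeded plates at room temperature for 30 to 60 minutes to reduce edge effects. Reserve enough of each antibody lot for the campaign.

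Run ten-point, threefold dilutions in duplicate on two separate days. Give each plate at least eight vehicle wells, eight fully inhibited wells (1 µM SAR405 is suitable) and a reference compound curve. Use fixed analysis settings on at least 500 cells per well, aiming for Z-prime above 0.5 and a reference IC50 within twofold of its running geometric mean.

With new series, watch for misleading spot loss. Flag cell loss above about 30%, compound fluorescence and precipitation. Report the markers separately: losing ATG16L1 while WIPI2 persists suggests a block downstream of WIPI2, whereas losing both may reflect an upstream effect, such as VPS34 inhibition, or toxicity. Confirm representatives of each series by LC3 blot with and without bafilomycin A1.

I would also label the readout "loss of detectable spots", because protein recruited to tiny stalled membranes can look diffuse too. Before telling the chemists that a series blocks recruitment, treat cells with one representative under assay conditions and blot total, soluble and membrane fractions for both proteins, with fraction markers. Loss from membranes with steady totals supports impaired recruitment or retention. Persistence suggests a later block, though a crude pellet also contains unrelated membranes and aggregates.

Before switching, run about ten known compounds through both protocols. Move to 384 wells only if capacity is still limiting once washing is automated.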